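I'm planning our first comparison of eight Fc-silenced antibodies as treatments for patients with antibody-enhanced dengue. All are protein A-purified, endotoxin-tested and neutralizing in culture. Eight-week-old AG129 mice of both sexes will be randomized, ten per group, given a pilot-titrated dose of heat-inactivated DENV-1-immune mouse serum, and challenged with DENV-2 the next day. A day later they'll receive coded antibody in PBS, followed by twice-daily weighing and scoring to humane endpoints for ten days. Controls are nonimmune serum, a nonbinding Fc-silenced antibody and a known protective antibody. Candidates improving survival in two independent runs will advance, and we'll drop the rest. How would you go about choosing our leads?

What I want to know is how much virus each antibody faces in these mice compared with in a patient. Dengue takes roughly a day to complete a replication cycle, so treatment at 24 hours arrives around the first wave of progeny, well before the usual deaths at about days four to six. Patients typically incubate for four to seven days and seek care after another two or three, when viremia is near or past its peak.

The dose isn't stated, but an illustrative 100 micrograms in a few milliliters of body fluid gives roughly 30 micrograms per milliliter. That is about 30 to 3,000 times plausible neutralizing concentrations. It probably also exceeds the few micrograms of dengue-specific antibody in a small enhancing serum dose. Early, generous dosing is acceptable in a first screen, but does it make failure conclusive? An excess may not be enough if the serum antibodies bind more tightly, or at sites the candidate cannot block. The result then depends on the serum as well as the candidate. Yours comes from mice, whose dengue antibodies favor different epitopes from those of people. You risk discarding an antibody that would overcome a patient's enhancing antibodies, and neither repetition nor neutralization of virus alone would reveal that.

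I would keep the screen, but retest every failure against human dengue-immune serum before dropping it, with the provisional winners and controls alongside. Use two donors with past primary DENV-1 infection, piloting each serum's enhancing dose separately. Choose leads from the antibodies that protect against human serum, even if they failed against mouse serum.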